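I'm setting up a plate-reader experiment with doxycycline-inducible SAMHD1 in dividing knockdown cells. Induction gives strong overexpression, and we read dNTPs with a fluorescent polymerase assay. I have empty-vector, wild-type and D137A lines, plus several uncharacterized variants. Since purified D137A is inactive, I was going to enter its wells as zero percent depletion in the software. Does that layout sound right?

Your signal reports the dNTPs left after synthesis, consumption and hydrolysis in living cells, where overexpressed D137A can remain partly active despite its allosteric defect. Setting it to zero could understate your variants' depletion.

Add a line expressing the catalytic mutant D207N at the same level, and use it as your null control. Score each variant as (empty vector − variant) / (empty vector − wild type), giving every line doxycycline. Expect D207N near zero and D137A between zero and one. Experience differs across labs, so verify both positions in independent inductions.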